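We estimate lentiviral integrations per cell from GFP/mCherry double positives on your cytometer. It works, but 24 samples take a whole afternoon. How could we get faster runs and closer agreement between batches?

I'd move to a 96-well plate, stop each acquisition at a fixed number of live singlets, and run the same reference sample in every batch. Those changes should bring 24 samples down to about an hour on the instrument.

Resuspend at 1 to 2 million cells per mL in PBS with 2% serum and 2 mM EDTA, and filter just before running. At 60 µL per minute, that gives 1,000 to 2,000 events per second, so 20,000 live singlets takes under half a minute. Use a plate loader if available, with mixing and a short rinse between wells. Otherwise, have all the tubes ready beforehand and leave analysis until afterwards. Aim for at least 400 double positives, which gives about 5% counting error.

For agreement between batches, run the QC beads and use a saved template, adjusting gains to keep bead intensities on target. Include untransduced and single-colour controls, and excite mCherry at 561 nm if possible. Gate doublets tightly, since a green cell stuck to a red one counts as double positive. Freeze aliquots of one transduced population as your reference: if it shifts, look at the measurement, and if only the samples shift, look at the transduction.

That is often the larger source of variation, so fix the cell number, volume and polybrene concentration, and use single-use virus aliquots. Read on the same day each time, at least 72 hours after transduction, or around day seven if unintegrated vector contributes signal.

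If double positives are scarce, calculate each colour's mean as the negative natural log of the fraction negative for that colour, then add the two. This needs fewer events and works best at roughly 10 to 60% positive per colour, although an excess of doubles over chance suggests uneven susceptibility and an underestimate. Fluorescence misses silent integrations either way, so calibrate a few samples by ddPCR if you need absolute copy number.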